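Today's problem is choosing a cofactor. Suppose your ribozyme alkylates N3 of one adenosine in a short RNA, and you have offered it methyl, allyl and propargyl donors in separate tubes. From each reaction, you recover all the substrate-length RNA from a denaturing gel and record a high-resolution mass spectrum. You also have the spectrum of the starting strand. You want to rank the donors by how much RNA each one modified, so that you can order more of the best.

Think about how those spectra came to be. The ribozyme put a group on N3, which made the neighbouring C2 electrophilic. Water could then attack and open the six-membered ring to a formamide, and that formamide could lose its formyl group to give a stable aminoimidazole. The spectrometer weighed whatever was left after the gel.

So begin by writing three mass shifts per donor: the alkyl increment, that increment plus 18.01, and that increment minus 9.98. For methyl, you get 14.02, 32.03 and 4.03 Da. For allyl, you get 40.03, 58.04 and 30.05. For propargyl, you get 38.02, 56.03 and 28.03.

Now, here is what decides your ranking. Propargyl appears to go essentially all the way during gel purification, so look for it at plus 28. Methyl and allyl convert only partly, so their signal may be spread over three peaks. Count only simple alkylation and you will undercount those two and score propargyl near zero, even if it is your best donor. Instead, add all three product signals and divide by that sum plus the unmodified signal. Treat close rankings cautiously, because ionisation may differ.

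Then check your assignments. Repeat the propargyl reaction and measure it crude, alongside purified product and untreated RNA. A fall from plus 38 to plus 28 points to this pathway, so don't label it dimethylation or formylation. Click a little to biotin azide with copper, and a gel shift will show that the alkyne survived.

Still unsure? Digest to nucleosides and extract m/z 296.13, 324.13 and 306.12 in positive mode, for the deformylated, hydrated and intact forms. Don't trust UV, where the product seems faint and can overlap guanosine. Compare any lingering 306.12 with N1, N6 and 2′-O standards.

Finally, this pathway is inferred from short RNAs, and its rate and the purification step responsible remain unknown. If you change the workup, search for all three forms again.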